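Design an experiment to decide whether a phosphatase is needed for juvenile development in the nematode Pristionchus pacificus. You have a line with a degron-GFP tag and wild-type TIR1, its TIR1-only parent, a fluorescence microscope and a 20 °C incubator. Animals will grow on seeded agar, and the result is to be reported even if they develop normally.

Model answer. The design requires choosing among inducers meant to do the same job, and an absence of effect must be interpretable. Such substitutes can pass the same check of activity yet produce different phenotypes, making a negative depend on the choice.

The candidates here are IAA and K-NAA. In C. elegans, one can cause arrest where the other doesn't, and GFP clearance fails to rank them. Since the cause is unknown, this is only a suspicion in Pristionchus, but either alone might miss a requirement.

Test them separately, borrowing the C. elegans doses: 4 mM IAA, an ethanol-matched control, 4 mM K-NAA and unsupplemented agar. Include the parent on all four to establish tolerance. Stage at least 100 synchronized animals per condition daily, until well after controls mature, and image several tissues. Reproducible arrest on either auxin, with healthy controls, indicates a requirement. A reportable negative needs normal development and verified depletion on both.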